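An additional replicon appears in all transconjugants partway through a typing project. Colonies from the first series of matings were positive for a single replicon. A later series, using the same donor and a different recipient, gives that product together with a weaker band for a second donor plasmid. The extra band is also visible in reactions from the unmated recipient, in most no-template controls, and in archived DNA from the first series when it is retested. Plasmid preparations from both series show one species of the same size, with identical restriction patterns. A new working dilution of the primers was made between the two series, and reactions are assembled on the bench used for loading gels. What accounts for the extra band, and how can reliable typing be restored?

The extra band is PCR contamination, almost certainly amplicon carried over from earlier donor reactions. Its presence in no-template controls and previously negative archived DNA shows that it enters during testing, and the identical plasmid profiles agree that both series received the same single plasmid. The likeliest source is the new primer dilution, contaminated at the gel bench, although the water, master mix or pipettes could also carry it.

Discard the working primers and the opened water and PCR reagents. Move reaction assembly to a separate area, ideally another room, with dedicated pipettes, filter tips, racks and coat. Treat surfaces with freshly diluted 10% household bleach for ten minutes and rinse with water, since ethanol does not destroy DNA. Prepare single-use primer aliquots there, add the donor positive control last, and never bring amplified products back in.

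To identify the source, compare old and fresh primer dilutions in otherwise fresh reagents before throwing the old tube away, adding the suspect primers outside the clean area. Use about eight no-template controls for each, because low-level contamination is intermittent. If both sets give bands, reorder the primers, as the stocks may be affected, and clean or replace the pipettes. For persistent trouble, use a primer pair that binds outside the old amplicon. Using dUTP with uracil-DNA glycosylase helps prevent recurrence, but will not remove existing products made with dTTP.

Once the blanks are consistently clean, retype everything tested since the new dilution was made, using fresh lysates from restreaked colonies, because DNA tubes opened on that bench may now be contaminated. Keep to 25 to 30 cycles, and accept a run only when the donor gives both products and the recipient and blanks give neither. The transconjugants should return to a single replicon, and the matings do not need repeating.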